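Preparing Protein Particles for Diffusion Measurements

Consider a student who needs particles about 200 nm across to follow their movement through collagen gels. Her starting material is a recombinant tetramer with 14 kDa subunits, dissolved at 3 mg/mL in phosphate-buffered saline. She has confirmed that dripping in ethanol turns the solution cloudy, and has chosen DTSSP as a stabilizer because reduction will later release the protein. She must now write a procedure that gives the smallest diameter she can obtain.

Withhold the crosslinker until the particles have formed and been removed from the ethanol. Early DTSSP might be expected to arrest growth, but increasing amounts can enlarge particles instead, possibly by bridging neighboring clusters.

Add four volumes of ethanol to the protein alone, centrifuge at 15,000 × g for 15 minutes, and redisperse in amine-free buffer. React with 5 mM DTSSP for one hour at 4 °C, then quench with 30 mM Tris. Because the supporting evidence is narrow, verify each new protein by light scattering and an assay of the protein recovered.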